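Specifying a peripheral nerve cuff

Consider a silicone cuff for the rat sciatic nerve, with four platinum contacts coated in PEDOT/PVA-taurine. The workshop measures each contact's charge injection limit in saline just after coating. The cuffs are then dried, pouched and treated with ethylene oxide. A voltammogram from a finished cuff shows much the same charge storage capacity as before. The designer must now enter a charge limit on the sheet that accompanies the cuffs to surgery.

The entry must come from pulse tests on sterilised, rehydrated cuffs. Drying and ethylene oxide treatment are likely to lower this coating's injection limit, so the workshop figure may permit too much charge. The voltammogram offers little reassurance, since a slow sweep counts charge that a brief pulse cannot reach.

Aerate the cuffs and rehydrate them fully in buffered saline. Apply charge-balanced biphasic pulses at the phase width used originally. Polarisation is the voltage at the end of the cathodic phase minus the immediate access voltage. Increase the current until polarisation reaches −0.6 V against Ag/AgCl, then calculate:

Charge injection limit = current × phase width / geometric area.

Average the contacts within each cuff, and derive the specification and its tolerance from these averages. The coating should still comfortably outperform bare platinum.

Evidence for the decline is limited and does not separate drying from gas exposure. No standard correction exists, but each cuff's after-to-before ratio will show its own loss. Because saline cannot establish safety in tissue, check polarisation again on the nerve at the working pulse width.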